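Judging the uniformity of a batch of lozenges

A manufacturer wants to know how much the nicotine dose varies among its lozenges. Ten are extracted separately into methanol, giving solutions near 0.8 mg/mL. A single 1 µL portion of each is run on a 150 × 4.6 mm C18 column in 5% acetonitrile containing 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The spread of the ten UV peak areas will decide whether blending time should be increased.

The observed variance is the sum of the variance among lozenges and the variance of measurement, and these conditions may inflate the latter. Nicotine is retained here by a chaotropic anion, hexafluorophosphate. When that anion is dilute, a methanolic injection smaller than a thousandth of the void volume can produce a differently distorted peak on each run. Inconsistent integration could then pass for poor blending, and single injections cannot distinguish the two.

Stabilize the chromatography first. Use 20 mM salt in the aqueous component and, where practical, bring extracts and standards into mobile phase. Where salt and solvent are both fixed, reduce the injection to 0.5 µL.

Next, inject the strongest extract about six times and overlay the traces. Examine width, tailing and shoulders, since matching areas alone do not establish a stable shape. This check matters because the evidence is narrow and the minimum safe salt level is unknown.

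Finally, recalibrate, rerun all ten extracts and calculate RSD = 100 × standard deviation/mean. Suspect the manufacturing process only if the spread clearly exceeds that from extraction and injection.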